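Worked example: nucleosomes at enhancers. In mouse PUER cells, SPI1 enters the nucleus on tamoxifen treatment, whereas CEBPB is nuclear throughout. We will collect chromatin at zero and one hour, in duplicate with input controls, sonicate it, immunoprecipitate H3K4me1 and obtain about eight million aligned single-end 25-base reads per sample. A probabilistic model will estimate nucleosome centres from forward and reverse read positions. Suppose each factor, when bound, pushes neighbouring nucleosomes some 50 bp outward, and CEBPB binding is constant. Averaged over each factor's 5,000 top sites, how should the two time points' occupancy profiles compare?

The reads mark the ends of fragments carrying H3K4me1, so the profile reflects both nucleosome position and methylation. SPI1 could increase that mark within the hour, changing peak heights without moving anything. This would mainly rescale the flanks, however, whereas displacement changes their distance from the site. Without movement, the peaks would stay at the same coordinates.

Sonication gives ragged ends, and eight million reads make individual centres uncertain. Averaging over 5,000 sites should nevertheless reduce random error well below 50 bp, leaving broad but measurably shifted peaks. Some CEBPB sites will also gain SPI1 nearby, but their nucleosomes are already displaced, and a large share would have to move again to mimic the SPI1 response.

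At SPI1 sites, the zero-hour profile should therefore show flanking nucleosomes relatively close to the centre. At one hour, they should lie up to about 50 bp further out on each side, around a wider, deeper trough. At CEBPB sites, the trough and displaced flanks should already be present at zero hours, and the two profiles should nearly coincide. That similarity reflects constant binding and is fully consistent with CEBPB moving nucleosomes.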